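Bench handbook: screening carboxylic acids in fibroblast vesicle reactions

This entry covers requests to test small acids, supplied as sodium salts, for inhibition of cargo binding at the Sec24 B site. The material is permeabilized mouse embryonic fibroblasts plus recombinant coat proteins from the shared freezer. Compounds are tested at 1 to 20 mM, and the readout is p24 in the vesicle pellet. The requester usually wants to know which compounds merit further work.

Our usual budding buffer is acetate-based, and acetate can bind the B-site arginines that recognize cargo and drug carboxylates, potentially hiding weak inhibitors.

1. React in 20 mM HEPES (pH 7.2), 110 mM KCl and 2 mM MgCl2 to remove this competitor.
2. Give permeabilized cells their final wash and resuspension in that buffer to prevent carryover.
3. Exchange coat stocks into chloride, since they also contribute salt.
4. Balance sodium with NaCl, because sodium acetate would restore the competitor.
5. Compare both anions once at equal ionic strength, with and without 4-phenylbutyrate, because the size of the interference is not established.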